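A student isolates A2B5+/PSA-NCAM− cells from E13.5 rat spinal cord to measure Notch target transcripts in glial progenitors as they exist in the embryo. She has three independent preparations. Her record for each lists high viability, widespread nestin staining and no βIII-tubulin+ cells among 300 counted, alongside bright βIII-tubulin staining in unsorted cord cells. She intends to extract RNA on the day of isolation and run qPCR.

**Question 1. When does this sort fail to deliver glial progenitors suitable for a bulk assay?**

It fails when postmitotic neurons share the selected surface phenotype. In E15 rat dorsal telencephalon, they make up around three-quarters or more of the sorted cells, however strictly those markers are applied. Such isolates need about a week on fibronectin/laminin in defined medium with bFGF, including two passages, so that the neurons die or detach.

**Question 2. Which observation shows whether that applies to her cells?**

Her βIII-tubulin counts settle it. The stain worked in unsorted cells and detected no neurons in any sorted preparation. With zero positives among n cells, the 95% upper limit is approximately 3/n, which here is 1%.

**Question 3. What should she do next?**

She should lyse the fresh cells and run her qPCR as intended, treating each preparation as one biological replicate. There is no detectable neuronal population to remove. Culturing would cost a week and could alter the very Notch activity that she wants to measure.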